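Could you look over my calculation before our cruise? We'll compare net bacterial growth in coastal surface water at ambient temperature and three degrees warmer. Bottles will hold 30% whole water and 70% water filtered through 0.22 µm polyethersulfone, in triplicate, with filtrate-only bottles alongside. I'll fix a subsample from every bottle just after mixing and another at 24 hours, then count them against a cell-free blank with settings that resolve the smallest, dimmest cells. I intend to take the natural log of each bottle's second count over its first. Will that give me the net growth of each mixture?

It will, and you can keep the design as it is.

Trouble arises in these experiments when the start is calculated as the whole-water count times the dilution fraction. About a tenth of coastal heterotrophic prokaryotes pass a filter like yours, so that calculation misses the cells arriving in the diluent, and they later appear as growth. Your first subsample comes from the finished mixture. It already includes every cell from both sources, whatever fraction your membrane passes.

Here is how I would run it.

1. Mix each bottle gently and thoroughly, take the first subsample and fix it at once. Record the time and label it with the bottle's number.

2. Put the bottles, including your filtrate-only ones, at their assigned temperatures, keeping the other conditions alike.

3. Take the second subsample at 24 hours, using the same fixative and storage. Write down the actual elapsed time for each bottle.

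4. Stain and count both subsamples at the same cytometer settings. Subtract your cell-free blank and convert to cells per mL, giving N₀ for the first and Nₜ for the second.

5. Calculate ln(Nₜ/N₀)/t for each bottle, with t in days. If a bottle were to go from 400,000 to 800,000 cells per mL in exactly one day, its rate would be 0.69 per day. Neither the 30% nor any passage fraction enters this calculation.

6. Average the three mixture rates at each temperature, and report the difference between temperatures with its confidence interval. Report the filtrate-only bottles separately.

Each rate describes the net change in all the cells that were in that bottle, which is the quantity you asked for. Use your paired counts directly and go ahead with the temperature comparison.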